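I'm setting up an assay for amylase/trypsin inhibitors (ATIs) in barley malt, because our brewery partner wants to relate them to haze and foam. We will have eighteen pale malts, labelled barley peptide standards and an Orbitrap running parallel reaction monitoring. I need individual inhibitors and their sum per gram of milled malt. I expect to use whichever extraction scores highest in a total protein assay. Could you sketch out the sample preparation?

Choose by the inhibitor measurements themselves, because total protein can mislead. In some wheat flours, hot propanol/Tris/DTT extracts abundant protein yet, after acetone precipitation, gives a smaller ATI sum than mild ammonium bicarbonate. Wheat's 0.19, 0.53 and WASI read markedly lower, and only WCI reads higher.

Even for wheat, labs report different outcomes, and propanol/DTT is said to work well for the barley counterpart of 0.19 and 0.53. Your malt could favour either workflow, so begin with a pilot.

1. Mill one typical malt and weigh six 50 mg portions, three for each workflow.
2. Extract three portions twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at 22°C. Spin for 25 minutes at 3,550 × g each time, then vacuum-dry each portion's combined supernatants.
3. Extract the others twice with 1 mL of 50% 1-propanol in 0.5 M Tris-HCl, pH 8.8, with 1% DTT for 30 minutes at 60°C. Spin for 25 minutes at 3,750 × g and bring each portion's combined supernatants to 2 mL. Precipitate 1.5 mL with 6 mL of ice-cold acetone overnight at −20°C.
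4. Digest all six alike and quantify against your labelled barley peptides.
5. Convert to amounts per gram of malt. Divide the amount in each whole bicarbonate preparation by 0.050 g and that in each propanol pellet by 0.0375 g. Otherwise propanol will look a quarter lower than it should.
6. Compare the sum and every inhibitor the brewery cares about against the replicate scatter. Similar sums can conceal differences in single proteins.

If propanol equals or beats bicarbonate for your targets, you can run all eighteen malts with it. Wherever bicarbonate reads higher, measure that inhibitor in bicarbonate extracts across the whole set.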